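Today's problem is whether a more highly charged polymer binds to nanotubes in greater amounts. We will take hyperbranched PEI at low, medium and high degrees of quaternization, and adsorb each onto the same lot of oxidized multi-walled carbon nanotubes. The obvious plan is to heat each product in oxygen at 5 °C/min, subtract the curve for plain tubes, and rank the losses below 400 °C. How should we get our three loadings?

Those losses won't give you loadings you can trust. Plain tubes stay largely intact to about 500 °C, yet coated ones lose far more below 400 °C than that small blank and their nitrogen-derived polymer content explain. At the extreme, over half the sample goes when nitrogen indicates about a fifth is polymer. That is no fixed ratio, so you can't just rescale the curves.

Why the gap, you ask? Most likely, some tube carbon burns with the coating. It is also possible that incomplete nitrogen recovery, together with retained water, hides some non-nanotube mass. We needn't settle that to choose our procedure, because total mass loss cannot tell us which component left.

So wash out the free polymer, dry each product, and measure its nitrogen mass percentage, N. Measure the starting tubes too, and each of the three polymers separately. That is crucial here, since quaternization and counterions change nitrogen content. For each product, take 100 × (N_product − N_tubes)/(N_its polymer − N_tubes). Plot those estimated weight percentages against quaternization, and show the heating curves just as evidence of coating.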